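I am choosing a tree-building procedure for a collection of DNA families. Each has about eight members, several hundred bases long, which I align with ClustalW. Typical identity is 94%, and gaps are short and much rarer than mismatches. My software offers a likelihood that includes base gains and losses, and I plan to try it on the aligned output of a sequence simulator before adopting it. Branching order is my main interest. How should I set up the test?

Testing only on the simulator's alignments would promise a gain that your real families may never see. ClustalW compresses unrelated residues into shared columns, which the indel model explains with false histories. At 94% identity, this can turn a clear topological lead into a deficit of a few percent. Default to gaps as missing, and put the aligner inside your test, because the evidence for that small edge is thin.

1. Simulate families on known trees, with realistic gap lengths. Long gaps hurt a model that counts each column separately.
2. Delete all gap characters and realign using your actual ClustalW settings. This step matters most.
3. Adjust the simulation until identity and gap content match your data after realignment.
4. Run both treatments on the true and realigned versions.
5. Convert their rates of correct topologies to 100 × (indel − missing) / max(indel, missing), and bootstrap over simulated trees for an interval.
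6. Switch only if the realigned result clearly favors modeling indels.

Should you also need branch lengths, compare normalized branch score distances separately. The indel model can keep its lead there.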